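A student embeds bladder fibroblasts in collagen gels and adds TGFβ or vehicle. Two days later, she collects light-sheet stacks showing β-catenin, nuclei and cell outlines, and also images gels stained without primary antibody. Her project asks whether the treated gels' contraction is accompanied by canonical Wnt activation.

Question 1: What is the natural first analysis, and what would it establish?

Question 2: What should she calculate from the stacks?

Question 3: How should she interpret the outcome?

**Answer 1.** Most people would compare nuclear brightness. This cannot establish activation, because TGFβ can brighten entire fibroblasts without triggering Wnt transcription.

**Answer 2.** She should subtract each compartment's no-primary background, then divide every cell's nuclear mean by its cytoplasmic mean, cancelling any proportional gain. She should then compare treatments within independent experiments.

**Answer 3.** Activation is supported when nuclear brightness and this quotient climb together, as expected in an APC-knockdown control. Brighter cells without a higher quotient indicate accumulation alone. Published findings conflict, so she should also measure AXIN2 in matched gels.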